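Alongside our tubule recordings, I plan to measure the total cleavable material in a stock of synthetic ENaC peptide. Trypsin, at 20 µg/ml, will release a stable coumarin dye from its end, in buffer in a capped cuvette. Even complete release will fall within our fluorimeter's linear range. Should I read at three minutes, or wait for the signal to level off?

Detector saturation is the obvious concern, but your linear range covers the maximum possible signal.

Waiting does resemble a mistake made with transient responses, where something removes the signal before it's read. In tubules, trypsin-activated ENaC current usually peaks within 3–5 minutes and then falls, probably because the channels are degraded. Some segments also run up, hence the practice of cycling amiloride, taking the +3 to −1 minute ratio and subtracting the mock mean.

Such a loss requires a signal that can be destroyed or cleared. Yours is a stable small molecule in a closed vessel, and further digestion of the peptide cannot remove it. At three minutes, cleavage might simply be unfinished. Wait for the plateau, subtract your usual blank, and convert fluorescence to amount with free-dye standards.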